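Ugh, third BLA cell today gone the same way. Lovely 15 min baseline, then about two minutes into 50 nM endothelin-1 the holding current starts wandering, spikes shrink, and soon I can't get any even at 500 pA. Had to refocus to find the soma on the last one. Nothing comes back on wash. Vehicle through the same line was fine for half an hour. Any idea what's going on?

My best bet is that endothelin is constricting vessels in the slice and pulling the cell away from your pipette. That fits the refocusing and clean vehicle run, and its constriction reverses very slowly. Losing access or the seal would explain the spikes, so don't count this as inhibition. Drop to 200 pM or less, since even 1 nM can constrict BLA vessels. Cells may fire less but should still spike.

That limit is approximate, so apply each dose to a fresh slice without patching and film the vessels and nearby somata. Also check your saved test pulses. Rising series resistance supports movement, whereas stable access with depolarisation suggests depolarisation block, in which case hyperpolarising should restore spikes. A swollen, leaky soma suggests injury.

If vessels still narrow, try 50 to 100 pM. For any remaining movement, patch away from vessels, use a closely strung harp and follow the soma with the pipette. Failing that, patch after preincubation at the same low dose and compare with vehicle slices.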